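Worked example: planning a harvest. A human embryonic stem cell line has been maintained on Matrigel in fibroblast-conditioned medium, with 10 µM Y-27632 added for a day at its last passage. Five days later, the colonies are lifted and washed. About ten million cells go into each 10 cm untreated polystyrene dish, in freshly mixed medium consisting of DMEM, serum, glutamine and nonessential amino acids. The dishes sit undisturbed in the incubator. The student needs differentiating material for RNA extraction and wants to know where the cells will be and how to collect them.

A hasty prediction of attached, separate cells would send the student to the bottom of the dish and the sample into the waste flask.

That pattern does arise on untreated polystyrene when human ES cells are seeded sparsely, at about 10,000 cells/cm², in fibroblast-conditioned medium with continuous 10 µM Y-27632. Inhibiting ROCK weakens their myosin II-dependent junctions, and in that medium it also permits attachment, so they self-renew mostly apart. Surface and medium both matter. At the same dose, colonies persist on Matrigel in conditioned medium, while cells in mTeSR fail to attach to untreated plastic.

Here, however, the cells have been washed into fresh, unconditioned medium containing no inhibitor. The brief exposure at the last passage ended days ago. Their junctions can hold, the plastic offers little grip, and the high density brings them together. The usual expectation of floating embryoid bodies is right, so proceed as usual.

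1. After one or two days, focus above the dish floor and look for rounded aggregates that drift when the dish is nudged.
2. Feed about every two days. Transfer the suspension to a conical tube with a wide-bore pipette and let the aggregates settle for five to ten minutes.
3. Remove the spent medium, resuspend gently in the same fresh formulation, and return the aggregates to an untreated dish.
4. On the chosen harvest day, collect the suspension and rinse the dish to recover any remaining aggregates.
5. Let them settle, wash with phosphate-buffered saline, and lyse them for RNA extraction.
6. Compare with RNA from undifferentiated colonies. Oct3/4 and Nanog should decline over time as markers of the three germ layers rise.

The material the student needs will be floating in the medium, and an ordinary suspension harvest will recover it.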